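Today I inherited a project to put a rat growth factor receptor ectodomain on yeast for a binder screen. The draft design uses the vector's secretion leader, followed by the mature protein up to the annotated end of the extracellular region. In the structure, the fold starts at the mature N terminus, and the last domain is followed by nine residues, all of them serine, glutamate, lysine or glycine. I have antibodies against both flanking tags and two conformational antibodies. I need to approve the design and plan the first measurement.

I would hesitate over a full annotated ectodomain if it carried hydrophobic residues between the fold and the membrane, or if the native signal peptide had been left on. Such segments can pull down both tag signals and almost eliminate conformational binding, probably through aggregation inside the cell. In that case I would compare shortened versions before trusting the design.

Here the nine residues beyond the fold are serine, glutamate, lysine and glycine, which make an ordinary hydrophilic linker. The other end starts at the mature protein. Neither end offers a hydrophobic segment to remove, so I will approve the single construct as drafted.

I will induce it three times independently, with a well-displayed control for setting voltages. The N-terminal tag will give me total display, the C-terminal tag full-length display, and the two antibodies folding. To confirm that last reading, I will heat aliquots for ten minutes across roughly 45 to 75 °C, cool them, and look for loss of binding. If display and binding are good, the screen can begin.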